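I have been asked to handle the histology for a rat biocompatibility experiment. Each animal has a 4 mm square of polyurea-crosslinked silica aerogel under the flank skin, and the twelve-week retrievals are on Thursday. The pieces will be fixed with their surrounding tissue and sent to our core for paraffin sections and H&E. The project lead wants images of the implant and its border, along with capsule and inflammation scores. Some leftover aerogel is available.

The line that matters most on my request form is the slide type. If I leave it blank, the core will probably use Superfrost. This aerogel gets through processing and microtomy, but readily falls away in the early staining baths on those slides, and switching to silane or poly-L-lysine won't solve it. I would get tissue around a hole, possibly stripped of the very cells we want to score. I will write "egg albumin-coated glass" and phone to confirm, since that can keep the implant in place all the way to the coverslip.

Polymethylmethacrylate with plastic slides would hold it too, but the plastic's refractive index would compromise our images.

On Thursday I need to note that each implant is present, measure it and describe its condition. That lets me trace any later disappearance to preparation. I will have the leftover aerogel embedded as well, and ask for extra 5 µm sections because such hard material may not cut evenly at first.

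Albumin has little evidence behind it, so one tissue section and one leftover section go through ahead of the rest. I will look at both while they are still in wax and again once coverslipped. If aerogel is already missing in wax, I should suspect cutting or transfer. If it vanishes afterward, adhesion failed.

Any slide with a hole gets recut onto albumin. Failing that, we score the surrounding tissue and list the implant area and any torn border as not assessable. A hole alone never counts as degradation.

Our scorer needs to know the coating and to see the unimplanted control, since the material itself takes up stain and may show striations, dark patches or blurred regions. A thin capsule with little inflammation would be unsurprising. I won't describe surface contact as growth into the pores, which are far too small for our microscope to resolve.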